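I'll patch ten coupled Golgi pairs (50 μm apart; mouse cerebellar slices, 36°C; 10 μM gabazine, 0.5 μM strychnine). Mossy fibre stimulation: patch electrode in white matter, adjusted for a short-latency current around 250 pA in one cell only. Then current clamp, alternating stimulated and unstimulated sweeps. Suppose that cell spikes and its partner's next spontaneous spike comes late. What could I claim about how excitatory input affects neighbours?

The first thing to settle is whether the driven cell is receiving synaptic input. Could the electrode be firing its axon directly? Golgi axons ramify in the granule cell layer, whereas this is focal stimulation in the white matter. An antidromic spike would also appear in voltage clamp as an almost immediate, all-or-none action current, typically in the nanoamp range. A short-latency current of about 250 pA fits a mossy fibre EPSC, so direct activation is not a realistic explanation here.

The partner has no comparable input, and its GABA-A and glycine receptors are blocked, which excludes fast synaptic inhibition. It is, however, electrically coupled to the cell that spikes. The junction and membrane together act as a low-pass filter, passing little of the brief action potential and much more of the slow afterhyperpolarization. The partner should therefore show a small spikelet followed by a longer hyperpolarization, which postpones its next spike.

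Alternating sweeps controls for drift in spontaneous firing. I'll compare stimulated and unstimulated intervals within each pair, treating the ten pairs as the replicates and expecting the delay to depend on where the stimulus falls in the partner's cycle.

If the delay holds across pairs, I can claim that mossy fibre excitation that fires one Golgi cell can inhibit a coupled neighbour, delaying its firing without GABA-A or glycine transmission, as expected from the afterhyperpolarization spreading through gap junctions.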